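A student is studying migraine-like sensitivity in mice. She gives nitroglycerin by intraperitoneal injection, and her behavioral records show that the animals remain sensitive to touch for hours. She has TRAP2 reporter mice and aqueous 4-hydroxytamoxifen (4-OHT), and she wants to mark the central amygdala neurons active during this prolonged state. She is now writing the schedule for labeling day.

**1. The usual instinct is to give 4-OHT at one hour, near peak Fos. Why does that fall short?**

Scruffing and puncture also activate the central amygdala. Their CreER lingers and 4-OHT works for hours, so those cells become permanently marked too. A vehicle control exposes the problem without identifying the unwanted cells.

**2. How should she choose the time?**

She should habituate the mice, then give 4-OHT two or five hours after nitroglycerin or its vehicle. Another group receives only 4-OHT. Each mouse contributes one score: labeled-cell density in the amygdala divided by that in primary visual cortex, once she confirms that nitroglycerin and vehicle leave this reference unaffected. The right delay brings vehicle scores near the 4-OHT baseline while nitroglycerin scores stay high, even if another marks more neurons.

**3. Can she simply assume five hours will work?**

No. That starting value rests on limited evidence with formalin, and it requires amygdala activity that outlasts handling. If nitroglycerin labeling fades too, or she wants the earliest responders, she needs a shorter wait.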